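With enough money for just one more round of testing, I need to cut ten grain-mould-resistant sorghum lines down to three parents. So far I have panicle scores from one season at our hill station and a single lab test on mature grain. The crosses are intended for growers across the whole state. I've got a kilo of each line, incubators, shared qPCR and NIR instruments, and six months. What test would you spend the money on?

I'd spend it on one replicated field trial under heavy mould pressure at a warm, humid lowland site. Your biggest unknown is whether the resistance holds away from the hill station, where both weather and fungi differ. Another mature grain test would miss infection at flowering and during grain fill.

1. Sow all ten lines with resistant and susceptible checks in four randomised blocks, using two 4 m rows per plot. That takes roughly 50 g per line, and leaves about six weeks after harvest for lab work.
2. Record flowering dates and tag ten panicles per plot. Sprinkle for about 30 minutes at midday and again in the evening on dry days, from first flowering until two weeks after the last line matures, so that none escapes through timing.
3. Rely on natural inoculum if the site gets mould regularly. Otherwise, spray flowering panicles with local Fusarium and Curvularia isolates.
4. Score each line from 1 to 9 at its own physiological maturity and two weeks later. Then score threshed grain, and measure grain weight and germination.
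5. Plate 100 surface-sterilised grains per plot to see which fungi got inside. Put any spare money into fumonisin tests on the finalists, since clean-looking grain can carry toxin. I'd use qPCR only to break ties, and skip NIR unless it already has a suitable calibration.

Choose three that do well at both sites, preferably from different pedigrees. Compare them within grain colour and maturity groups, or you may just select late, tannin-rich types that your growers don't want.

If the rains are dependable and the budget stretches, two contrasting lowland sites with three replicates each would be better. If no growing season fits your six months, inoculate potted plants at flowering in a warm glasshouse with misting.

Sow a small, staggered crossing block at the same time. You can then cross all ten to your main adapted parent and keep only the winners' seed, saving a season.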